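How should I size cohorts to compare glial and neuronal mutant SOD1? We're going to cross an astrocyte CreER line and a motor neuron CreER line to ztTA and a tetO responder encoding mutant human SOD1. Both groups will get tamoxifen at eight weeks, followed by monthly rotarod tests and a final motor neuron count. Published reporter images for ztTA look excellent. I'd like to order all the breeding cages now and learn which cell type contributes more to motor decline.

Blot spinal cord from a small pilot of each complete cross before you order those cages. Your comparison depends on both groups making SOD1, and a group that made none would look like a cell type that tolerates it. Reporter images cannot settle this. With at least one neuronal responder, ztTA yields no detectable protein after tamoxifen, which is reason to check yours.

For each driver, take about four induced and four uninduced triple transgenics, plus nontransgenic controls. Harvest 14 days after the first injection. Probe for human SOD1 beside a positive lysate, then for total SOD1 and GAPDH. Divide each total SOD1/GAPDH ratio by the nontransgenic mean.

If uninduced animals express, test mice lacking CreER. If only the positive lysate shows human protein, confirm genotypes and test stop-cassette excision by PCR. An intact cassette sends you to the induction and driver. An excised one sends you to tTA and the responder, or to another converter, with ROSA-LNL-tTA the first to try.

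Size and breed the rotarod cohorts once both crosses show enough tamoxifen-dependent SOD1.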